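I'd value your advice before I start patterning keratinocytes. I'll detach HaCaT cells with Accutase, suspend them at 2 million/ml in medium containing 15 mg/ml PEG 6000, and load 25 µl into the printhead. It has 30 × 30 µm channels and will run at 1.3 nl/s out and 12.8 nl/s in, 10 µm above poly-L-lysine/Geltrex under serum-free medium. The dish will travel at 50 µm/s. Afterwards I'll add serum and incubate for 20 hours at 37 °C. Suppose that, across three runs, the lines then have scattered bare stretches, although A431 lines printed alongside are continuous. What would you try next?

The printhead confines cells over the coating, and aspiration removes whatever doesn't stick. Your settings deliver about 2.6 cells per second, or one per 20 µm of travel, which is barely single file even with perfect capture. Continuous A431 lines suggest the flow and coating work, but HaCaT cells may attach less readily, and they tend to pull together into islands, so a sparse line could break overnight.

I'd first halve the speed to 25 µm/s, doubling the cells per length, using a freshly strained single-cell suspension. Photograph the same stretches immediately, after adding serum and at 20 hours. Immediate gaps favour slower printing or a second pass, losses on adding serum favour longer attachment, and later gaps favour wider lines.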